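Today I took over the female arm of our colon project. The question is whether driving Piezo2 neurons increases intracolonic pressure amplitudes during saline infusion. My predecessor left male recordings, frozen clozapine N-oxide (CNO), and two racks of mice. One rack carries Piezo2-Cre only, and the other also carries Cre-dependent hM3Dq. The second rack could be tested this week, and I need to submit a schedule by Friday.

The quick rack is the one I cannot use. Its females have hM3Dq in the whole Piezo2 lineage, and the male dose could kill them. Could I titrate down? Dyspnea begins around a hundredfold lower, with no established effective dose beneath that. Intrathecal injection also impairs breathing, and adding virus would remove nothing.

So I will book surgery for the Cre-only rack. I need about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry in 20 µL of saline, placed at four points in the colon's muscle layer, 3 cm or so from the anus. Testing starts two months later with a baseline, then 2 mg/kg CNO intraperitoneally, then another recording within one to two hours. The precedent is slim, so I will watch respiration and check the timing myself.

What if nothing changes? I need males alongside to prove the preparation works, plus mCherry in T13–L2 and L6 but not L4. Then I can test sex by treatment and accept that females may respond little or not at all, without reaching for more CNO.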